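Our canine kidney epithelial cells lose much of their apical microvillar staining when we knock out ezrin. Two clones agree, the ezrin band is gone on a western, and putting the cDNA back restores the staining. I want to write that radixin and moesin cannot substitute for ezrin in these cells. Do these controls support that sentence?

An unedited cell line does not necessarily express every member of a gene family. Human HAP1 cells can lack FASTKD2, for instance, so deleting it may remove nothing, and deleting a relative may leave two members missing. That observation varies between laboratories, and only testing will show whether your cells have a similar gap. Your clones and rescue would all inherit it.

Measure ezrin, radixin and moesin in your own parental stock by RT-PCR and immunoblot. Use antibodies that distinguish the canine proteins, and run cells known to express each so that a blank lane is interpretable.

If moesin is absent, it never had the chance to substitute. Report that and confine your claim to the expressed members. To test moesin, introduce it into both parent and knockout alongside empty-vector controls. A smaller knockout effect would support compensation.

Next, blot all three in the clones and rescue, because losing one member can pull another down or push it up. If both relatives are present and unchanged, you can say that they do not fully substitute at their native levels.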